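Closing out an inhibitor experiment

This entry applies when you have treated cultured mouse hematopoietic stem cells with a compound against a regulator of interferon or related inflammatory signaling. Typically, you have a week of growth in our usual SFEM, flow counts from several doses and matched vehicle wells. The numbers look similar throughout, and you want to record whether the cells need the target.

Writing "not required" now could mistake an effect of the medium for a property of stem cells. Albumin-containing media drive differentiation and inflammatory cytokine output, and can hide a need for basal interferon signaling even at high doses.

1. Repeat the treatment in albumin-free medium, because fewer cytokines will be present to cover for the target. Use F-12 containing 0.1% polyvinyl alcohol (PVA), insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO. This step matters most.
2. Run SFEM alongside it from the same animals, with separate vehicle wells, so that donor variation cannot mimic a medium effect.
3. Set the dose in PVA and confirm with another compound, since excess drug invites off-target toxicity.
4. Record stem cells per well, as percentages may rise during a loss.
5. Compare log(treated/vehicle) between media within animals. A lower value in PVA shows that SFEM blunts the response.
6. Measure free drug or target engagement, because cytokine compensation remains unproven and albumin may reduce exposure.
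7. State the medium in your conclusion, and transplant before claiming function, since markers alone cannot establish it.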